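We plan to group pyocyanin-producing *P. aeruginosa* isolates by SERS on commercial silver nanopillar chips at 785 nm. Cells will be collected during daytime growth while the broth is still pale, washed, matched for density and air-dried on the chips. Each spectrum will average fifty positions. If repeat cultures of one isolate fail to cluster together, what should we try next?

Uneven hot spots are the usual suspect, but averaging fifty positions should largely smooth them out.

More telling is that you judge the sample by its surrounding liquid, then discard that liquid and dry the cells. Cells harmed by drying may give up their contents, which the liquid's appearance says little about.

Your pale cultures could thus hold quite different amounts of pigment. Repeats would split by harvest age, and you might blame the chips.

On silver colloid, pyocyanin can dominate washed cells, probably because drying releases it. In one strain this happens at 6 hours, but neither at 3 nor at 24, when the broth is blue-green. Whether it happens on nanopillars needs checking. Put a pyocyanin standard on a chip and see whether its pattern accounts for the split. Then start cultures at OD 0.15, sample at those three times on three days, and replace "still pale" with the growth phase that repeats best for your isolates.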